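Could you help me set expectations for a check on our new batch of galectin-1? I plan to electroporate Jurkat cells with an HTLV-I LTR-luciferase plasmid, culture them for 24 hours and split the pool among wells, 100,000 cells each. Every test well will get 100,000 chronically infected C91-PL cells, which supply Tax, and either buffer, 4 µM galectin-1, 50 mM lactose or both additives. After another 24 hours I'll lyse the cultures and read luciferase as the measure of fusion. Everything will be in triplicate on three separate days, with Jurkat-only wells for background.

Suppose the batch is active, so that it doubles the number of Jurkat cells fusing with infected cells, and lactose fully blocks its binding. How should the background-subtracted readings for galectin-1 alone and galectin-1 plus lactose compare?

Let's start with what lights up a well. The reporter sits in Jurkat cells and Tax sits in C91-PL cells, so fusion brings them together. Splitting one electroporated pool gives every condition the same transfection efficiency, and we expect light to scale roughly with the number of reporter cells that fuse.

Could something released by C91-PL cells switch on the reporter without fusion? They do shed cytokines and some Tax, and Jurkat-only wells wouldn't subtract that. However, this LTR responds far more strongly to Tax delivered directly than to cytokines, and uptake from the medium is inefficient. Even if a fifth of the baseline came from that route, our doubling would only shrink to 1.8-fold. To hide the effect, it would have to supply most of the signal, which is unlikely in 24 hours.

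We should also ask whether lactose does more than block the added protein. It adds about 50 milliosmoles per litre and can inhibit the cells' own galectins, so it may lower the baseline somewhat. Our lactose-only wells measure exactly that, and a modest fall would not reverse the comparison.

We should therefore expect galectin-1 alone to read about twice as high as galectin-1 plus lactose after background subtraction. With buffer set to 1, galectin-1 should be near 2, and the combination should match lactose alone, at or a little below 1. That pattern would support an active batch working through carbohydrate binding.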